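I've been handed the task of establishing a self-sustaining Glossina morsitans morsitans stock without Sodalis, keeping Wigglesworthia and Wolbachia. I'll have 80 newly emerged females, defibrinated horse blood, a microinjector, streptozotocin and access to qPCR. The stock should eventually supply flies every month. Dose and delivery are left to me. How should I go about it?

My instinct is to use as much drug as the wanted bacteria will tolerate. But that lets microbes set the limit for an animal, whose own tissues may give way at a lower concentration. If so, every symbiont measurement would endorse a damaging dose. I could optimise against Wigglesworthia and spend all 80 females for a handful of founders.

In this fly the limit does come sooner. Feeding 2.5–20 µg/ml leaves Wigglesworthia density intact, yet the ovaries degenerate and each mother gives one larva at best. That is probably toxicity to the insect, by a route nobody has established. At 0.5 µg/ml, fed continuously, fecundity holds and Sodalis-free offspring are still obtained.

So I'll put 0.5 µg/ml in every meal from emergence, roughly every 48 hours, and skip injection, which is unnecessary alongside feeding. I'll mate on day three or four and track larvae per surviving female against untreated flies for two cycles or more. All pupae get kept, sorted by cycle. I'll screen the offspring for Sodalis by qPCR and culture, check the other two symbionts against age-matched controls, and breed the cleared cohorts with no further drug.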